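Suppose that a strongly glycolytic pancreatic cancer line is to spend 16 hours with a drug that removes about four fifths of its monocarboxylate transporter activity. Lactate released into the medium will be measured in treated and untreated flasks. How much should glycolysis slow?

At steady state, production equals efflux:

J = P × ([H⁺]in[lactate]in − [H⁺]out[lactate]out).

Cutting permeability P fivefold cuts J fivefold only if the bracket stays constant. Tolerated lactate build-up could enlarge it, which may explain why such cultures keep nearly their full output. Findings vary between labs, and breast lines can stay suppressed.

Therefore measure J throughout, and measure P by lactate washout both early and late, since it might recover. If J falls, check cell number, intracellular pH and lactate tolerance before blaming export. If J holds while P stays low, conclude that glycolysis continues despite a working drug.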